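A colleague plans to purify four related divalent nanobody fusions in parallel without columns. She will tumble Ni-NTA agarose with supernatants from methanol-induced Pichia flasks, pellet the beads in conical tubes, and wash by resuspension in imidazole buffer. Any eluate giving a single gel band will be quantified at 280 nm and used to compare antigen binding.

The plan needs one more wash. In tubes, just as in columns, these nanobodies can keep a yellow pigment that imidazole does not dislodge. A single band says nothing about it, and it may distort the concentrations behind her comparison. Bench experience shows that extra salt or Triton X-100 won't help. Washing the bound protein with 1% lauryldimethylamine N-oxide (LDAO) clears the color without noticeably lowering recovery.

She should use 20 mM Tris, 150 mM NaCl, pH 8.0, spreading each wash over several spins. The order is 20 bed volumes with 20 mM imidazole, 20 with 1% LDAO, and 30 of buffer only, followed by elution with 300 mM imidazole. A 350–500 nm scan against elution buffer will show whether pigment is gone.

One such fusion is known to bind antigen after treatment. Since binding is her readout, she should keep a buffer-washed half of each resin and compare activity at concentrations matched by gel, measuring leftover LDAO if the assay is sensitive. She should then proceed with every colorless preparation that retains its activity.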